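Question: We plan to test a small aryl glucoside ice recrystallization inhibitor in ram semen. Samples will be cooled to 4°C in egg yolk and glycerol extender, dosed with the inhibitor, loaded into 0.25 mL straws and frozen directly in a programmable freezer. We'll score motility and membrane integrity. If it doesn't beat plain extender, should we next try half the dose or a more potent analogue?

Best answer: Both options keep the same untested choice, which is to introduce the additive last, to cells that are already chilled. A compound's worth can hinge on its time with the cells before freezing, and too little contact can do damage where more would protect.

The known example is red cells frozen slowly in glycerol. The aryl glucoside β-PMP-Glc, at 110 mM, improves survival given 5–10 minutes at room temperature. Kept on ice or frozen immediately, it does 10–20 points worse than glycerol alone. No one knows why, so for sperm this is only a suspicion, but your late addition could have you rejecting one good candidate after another. Potency is a poor guide anyway, as a strong ice inhibitor can worsen recovery.

I'd vary the exposure next. Split each ejaculate, and give the inhibitor 0, 5, 10 or 30 minutes either at room temperature before your normal gradual cooling, or at 4°C just before freezing. The first series also gets contact during cooling, so record the total time. Run plain extender through every schedule and judge by the thawed straws, since looking healthy before freezing doesn't establish that cells will survive it.

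Only then titrate, upward as well as downward. Halving the red cell dose can convert a benefit into harm, so a poor result at half strength shouldn't stop you testing a higher one.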